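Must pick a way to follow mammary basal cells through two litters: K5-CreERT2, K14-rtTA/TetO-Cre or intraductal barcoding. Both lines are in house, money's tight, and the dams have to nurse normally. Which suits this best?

I'd use K14-rtTA/TetO-Cre. Doxycycline is cheap and avoids tamoxifen, which can impair mammary development and lactation.

1. Breed in a Rosa26 reporter such as tdTomato, or Confetti if you need clones.
2. Give virgins aged 8 to 10 weeks 2 mg/ml dox in 5% sucrose for five to seven days, using dark bottles changed every two or three days. Titrate down for clonal labeling.
3. A week later, check three mice by flow cytometry and K14/K8 staining. Any luminal labeling now could later be mistaken for bipotency.
4. Mate after two to three weeks off dox, and take untreated littermates carrying every transgene through both pregnancies to measure leak. Even if virgins look clean, this driver may label luminal cells during pregnancy without dox. The rate is uncertain, so compare luminal clone counts between groups at each stage. Treat small clones as probable leak unless they exceed that background, and even an excess doesn't prove basal origin.
5. Collect three to five mice per group per stage, including each lactation and at least three weeks after the final weaning. Equalize litters to six to eight pups so that suckling demand is comparable.

K5-CreERT2 is the fallback if the tet system leaks too much. Use a single low tamoxifen dose, around 1 mg, wait a month before mating and follow pup weights. Barcoding is only worthwhile if you need thousands of clones, since it adds sequencing costs and intraductal virus mostly reaches luminal cells.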